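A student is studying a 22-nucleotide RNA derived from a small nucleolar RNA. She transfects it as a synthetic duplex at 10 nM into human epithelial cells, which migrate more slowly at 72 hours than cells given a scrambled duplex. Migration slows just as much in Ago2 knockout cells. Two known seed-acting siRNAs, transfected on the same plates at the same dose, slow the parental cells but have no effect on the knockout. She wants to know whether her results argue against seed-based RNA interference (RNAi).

**1. How do data like these arise?**

A small RNA loads into an Argonaute and represses messages that pair with its seed, positions 2–7. Deleting Ago2 removes one carrier, but seed repression needs no slicing, so Ago1, Ago3 and Ago4 can also mediate it. A phenotype can therefore survive either because it has another cause or because enough RNAi remains. Positive controls show whether the knockout has disabled seed repression under the conditions used.

**2. When do such controls mislead, and does that apply here?**

They can mislead when the test RNA comes from a vector and the controls are transfected. Ago2 loss can abolish a transfected siRNA's effect while expressed shRNAs keep working in the same cells. An expressed transcript's persistence then counts against RNAi only if seed-acting shRNAs, expressed the same way, lose their effect.

Her RNA, however, is a transfected duplex, just like her controls. Delivery, dose and timing already match, so the usual reading applies and she needs no shRNA vectors.

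**3. How should she finish the analysis?**

First, she should confirm Ago2 loss and comparable transfection in the two lines. Second, she should divide migration with each duplex by migration with the scrambled duplex in the same genotype. Third, she should compare those ratios across independent replicates. The control ratios should return to about one in the knockout, while her RNA's ratio stays as low as in parental cells.

With that pattern, she can report that Ago2 is not required and that she has evidence against seed-based RNAi in these cells. The experiment does not identify the alternative mechanism. Laboratories report mixed results on what survives Ago2 loss, so she should check the controls again if she changes cell line or moves to a vector.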